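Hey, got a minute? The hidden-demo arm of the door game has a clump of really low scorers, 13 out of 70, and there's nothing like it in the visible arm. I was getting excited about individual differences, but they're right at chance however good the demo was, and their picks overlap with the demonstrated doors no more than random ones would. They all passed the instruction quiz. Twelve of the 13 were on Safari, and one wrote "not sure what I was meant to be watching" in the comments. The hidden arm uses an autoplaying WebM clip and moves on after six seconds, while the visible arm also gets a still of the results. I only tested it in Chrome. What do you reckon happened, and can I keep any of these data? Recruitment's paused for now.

I reckon the clip never played for them. Safari's WebM support varies by version, and it can block autoplay, so your timer probably moved them on without a demo. The still would have rescued Safari users in the visible arm. Try the live study in Safari on a Mac, plus an iPhone if allowed. If a play button appears and works, it's autoplay, whereas an error or blank player suggests the format. If it plays fine, try Low Power Mode and a slow connection.

Switch to a preloaded H.264 MP4, muted with playsinline set, and start it from a button. Advance only when the clip ends, log playback, and add a practice question about what it showed. Pilot across browsers before reopening, or restrict to Chrome if time's short.

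You can keep most of the data, but exclude by browser, since dropping low scorers would bias the comparison. Remove all Safari users from both arms, including those who did well, and report it as a post hoc exclusion with the full results alongside. Keep the thirteenth low scorer unless there's independent evidence of a failure, and check whether they were on iOS, where other browsers generally use Safari's engine.

Pay everyone, ask the 13 what they saw, and top up with new participants. I wouldn't read individual differences into this clump.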